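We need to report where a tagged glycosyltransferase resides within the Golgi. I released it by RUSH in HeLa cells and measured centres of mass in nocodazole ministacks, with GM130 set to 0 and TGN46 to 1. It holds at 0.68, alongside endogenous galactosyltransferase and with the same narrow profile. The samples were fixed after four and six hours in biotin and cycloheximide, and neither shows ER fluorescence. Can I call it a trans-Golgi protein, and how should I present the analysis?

Each coordinate comes from averaging the positions of all fluorescent molecules in a ministack, weighted by brightness. That can mislead about 25–40 minutes after release, when fresh arrivals at the cis face and cargo in the TGN may together mimic a trans-Golgi location. Claiming TGN bypass at that stage would call for a longer chase, immunogold microscopy and a furin cleavage assay.

Your cells were fixed hours after release, with synthesis blocked and the ER empty. There is no incoming pool to pull the value backwards, and the narrow profile fits a single population. You can read the position in the usual way.

Subtract background, correct chromatic shift, and divide the enzyme's displacement from GM130 along the stack axis by the distance from GM130 to TGN46. Plot the per-stack values beside those for galactosyltransferase, and report trans-Golgi localisation at light-microscope resolution. No additional assay is needed for that claim. Golgi mapping results vary among laboratories, so check that the match to your internal marker holds in each replicate.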